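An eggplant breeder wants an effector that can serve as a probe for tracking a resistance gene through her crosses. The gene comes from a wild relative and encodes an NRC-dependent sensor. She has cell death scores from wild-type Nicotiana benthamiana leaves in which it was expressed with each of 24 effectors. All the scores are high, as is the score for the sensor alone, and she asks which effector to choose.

A spot dies if the effector triggers the sensor, or if any helper present fires with the sensor alone. When resident NRCs do the latter, death is independent of the effector, so the scores cannot identify a probe. Weaker expression may leave that route open, and adding helpers does not remove it. It follows that the resident helpers must go, so confirm that the sensor spares nrc2/3/4 plants. Signaling then needs a replacement, so co-deliver sensor, effector and a functional donor NRC proven quiet with that sensor. Choose an effector whose killing requires the sensor.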